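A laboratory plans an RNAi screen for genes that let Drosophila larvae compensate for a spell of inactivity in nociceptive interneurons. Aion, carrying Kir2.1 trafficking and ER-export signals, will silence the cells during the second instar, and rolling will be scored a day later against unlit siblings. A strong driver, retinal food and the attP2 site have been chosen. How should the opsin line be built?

The inhibition is meant to be brief, but the protein that delivers it will be present for days. Timing a switch confines its effects only if the cell tolerates it between uses, and that becomes less certain as its abundance rises.

Copying a customary 20xUAS vector would put this at risk. With these signals, that much Aion can impair behavior without activation, perhaps because channels leak or burden the cell. The supposedly untreated siblings would then be abnormal too, which could blunt the contrast and hide genes of interest.

Build the line in a 5xUAS backbone such as pUAST-attB, which provides enough Aion to inhibit these neurons. The evidence is narrow, and a screen using KCR1 should instead begin with its validated 20xUAS lines. Before screening, verify that retinal-fed larvae with driver and opsin, never illuminated, roll like driver-only and effector-only larvae. Should they differ, make the rearing and testing areas safe from stray light, reset the channel at 595 nm and repeat the assay. Should they still differ, reduce expression further.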